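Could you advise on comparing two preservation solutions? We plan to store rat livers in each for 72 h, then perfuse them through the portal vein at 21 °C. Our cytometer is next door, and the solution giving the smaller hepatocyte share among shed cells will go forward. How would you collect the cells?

Your score depends on cells leaving a tissue, and they don't all leave at once. With any such measure, a brief early collection can miss the worst damage, perhaps because those cells have burst, or because they are still attached.

Neither explanation is proven in liver, but after 72 h of storage the first effluent can show a hepatocyte share roughly eightfold below that after 24 h. If one solution reduced severe injury to moderate, it could therefore raise the early score, and you would discard the winner.

The worst livers shed intact hepatocytes later, so grade both groups on perfusate gathered over the full run. Set aside the first 100 ml and recirculate about 400 ml for three hours, with identical pressure limits. Sample the mixed reservoir before flushing, then pellet at 200 g and stain within the hour. Report absolute counts beside the shares.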